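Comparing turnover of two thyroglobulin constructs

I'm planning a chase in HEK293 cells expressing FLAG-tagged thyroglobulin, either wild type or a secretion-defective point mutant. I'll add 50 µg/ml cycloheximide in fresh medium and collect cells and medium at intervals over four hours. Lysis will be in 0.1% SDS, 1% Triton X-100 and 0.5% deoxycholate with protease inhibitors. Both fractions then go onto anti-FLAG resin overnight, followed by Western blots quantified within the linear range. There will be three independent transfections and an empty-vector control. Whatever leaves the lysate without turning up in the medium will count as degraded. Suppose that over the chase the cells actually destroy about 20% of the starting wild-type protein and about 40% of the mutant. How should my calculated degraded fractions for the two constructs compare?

Let's start each construct at 100 units and subtract what we recover from cells and medium. Wild type might end with 40 inside and 40 outside, and the mutant with 60 inside and almost none outside. Those illustrative numbers give 20 and 40 degraded, provided we aren't losing protein another way.

One such route is aggregation, since mutant protein left in a pellet would look destroyed. But material that is already insoluble at time zero never enters our starting count, so false loss requires protein to become insoluble during the chase. To add ten points, a tenth of the starting pool would have to do that within four hours, with synthesis stopped. Misfolded thyroglobulin does form chaperone-bound and disulfide-linked complexes, but these generally remain extractable in a Triton, deoxycholate and SDS mixture, and reducing sample buffer resolves them. We would expect a small contribution, and any extra mutant loss would widen the gap. Blotting a late pellet would show its size.

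We should also ask whether the resin recovers protein equally from lysate and medium, because ionic detergents can weaken FLAG capture and only wild type depends much on the medium term. Here the excess Triton takes those detergents into mixed micelles, and overnight binding to ample resin favours good recovery from both. In our example, a 10% difference in relative recovery moves wild-type degradation by four points. Erasing the gap would require recovery from medium to be only half that from lysate, which is unlikely.

So we should calculate roughly 20% degradation for wild type and 40% for the mutant, about a twofold difference, once each blot signal is scaled to the whole fraction it came from. Counting the medium keeps wild-type secretion from being mistaken for destruction, and the comparison should hold as planned.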